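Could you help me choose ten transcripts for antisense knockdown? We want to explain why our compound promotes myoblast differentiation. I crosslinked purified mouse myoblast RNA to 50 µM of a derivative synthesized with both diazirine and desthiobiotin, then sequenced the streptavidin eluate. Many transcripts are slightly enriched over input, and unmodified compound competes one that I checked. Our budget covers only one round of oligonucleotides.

Postpone the order. A tag present during irradiation can trap unrelated RNAs and obscure the true target, even when competition works. Remake the derivative with a small alkyne, crosslink, precipitate, and then attach desthiobiotin azide by copper-catalyzed click chemistry. Tolerate the roughly 50% loss. Sequence triplicates against a matched diazirine-alkyne lacking your compound, and choose knockdowns from enriched transcripts that also compete. This effect has been shown only in one bacterial system, so check whether a compound-free version of your current tagged probe pulls down myoblast RNA.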